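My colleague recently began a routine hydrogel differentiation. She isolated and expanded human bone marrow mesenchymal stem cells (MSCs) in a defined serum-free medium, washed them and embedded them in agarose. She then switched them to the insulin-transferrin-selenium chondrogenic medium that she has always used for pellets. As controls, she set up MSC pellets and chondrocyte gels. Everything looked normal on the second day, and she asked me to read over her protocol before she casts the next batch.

Marrow MSCs raised without serum can die in agarose on a medium that sustains both their own pellets and embedded chondrocytes. Both of her controls could therefore look excellent while the experimental gels fail. An inspection on day 2 says little about survival at day 10.

The step I would change is the complete withdrawal of expansion medium. She should blend it into the chondrogenic medium at 5% by volume and keep it there for the whole induction. With SPE-IV, this protects the cells and still lets them become chondrogenic. Nobody knows which component helps, so changing to ITS+ for its albumin is no assured substitute.

I would also add the control she lacks, which is a matched set of MSC gels with and without the supplement. She should stain these whole for live and dead cells at about ten days. That check matters because the benefit has little independent confirmation. If her expansion medium is another product, she should try several concentrations around 5% and choose one that supports both survival and procollagen IIB expression. Her pellets and chondrocytes need no supplement.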